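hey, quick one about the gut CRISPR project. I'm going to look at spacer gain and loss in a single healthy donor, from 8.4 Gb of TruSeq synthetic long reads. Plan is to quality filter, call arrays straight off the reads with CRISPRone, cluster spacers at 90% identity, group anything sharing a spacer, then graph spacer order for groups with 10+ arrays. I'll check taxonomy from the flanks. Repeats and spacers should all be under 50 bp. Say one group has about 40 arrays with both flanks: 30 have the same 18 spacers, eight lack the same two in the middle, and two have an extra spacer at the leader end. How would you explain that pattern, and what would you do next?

Most likely you have three coexisting variants of one array: a dominant 18-spacer form, a 16-spacer deletion derivative and a 19-spacer form with a recent acquisition.

New spacers normally enter at the leader, while recombination or slippage between repeats removes internal blocks, so both changes fit. One sample can't prove direction, though, and the majority could instead have lost that leader spacer.

Synthetic long reads are locally assembled, so I did wonder about collapsed repeats. But repeats under 50 bp are easily spanned by the underlying short reads, and eight arrays missing exactly the same pair, with both flanks intact, fit a real deletion much better than sporadic misassembly.

Next, confirm that the flanks match across variants and that the two 19-spacer reads come from different barcode wells and carry the same extra spacer. Search that spacer against phage and plasmid sequences, including your own reads. Report the frequencies as roughly 75%, 20% and 5%, with the last especially imprecise, and use junction PCR if you want independent confirmation.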